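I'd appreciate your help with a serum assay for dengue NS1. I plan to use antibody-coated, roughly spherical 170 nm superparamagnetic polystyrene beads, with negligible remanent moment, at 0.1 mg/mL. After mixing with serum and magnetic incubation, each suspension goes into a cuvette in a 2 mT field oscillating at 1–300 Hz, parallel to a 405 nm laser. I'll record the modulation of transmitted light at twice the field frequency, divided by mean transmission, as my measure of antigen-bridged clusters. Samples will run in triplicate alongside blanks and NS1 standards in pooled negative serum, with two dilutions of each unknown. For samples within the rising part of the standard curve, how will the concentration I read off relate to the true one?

I start with what makes the light flicker. A spherical bead looks the same from every direction, so singles contribute little. A doublet has an easy magnetic axis, aligns at either field polarity and relaxes between peaks, giving modulation at twice the frequency without needing remanence. At 2 mT, I roughly estimate attraction between these dilute beads to be below thermal energy, so the readout should create few chains. Dividing by mean transmission largely removes serum colour.

Without NS1, I would therefore see a small background from imperfect spheres and clusters left by magnetic incubation. The blanks and standards share that background. What they don't share is an individual patient's bridging factors, such as heterophilic antibodies. These matter when their clusters rival the antigen's, mainly near the detection limit or in occasional sera. Beads carrying an irrelevant antibody would expose them.

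Signal could also be hidden. Patient anti-NS1 antibodies can mask epitopes, sometimes substantially in secondary or later infection, as in any sandwich assay. Excess NS1 can saturate the beads and mimic a lower concentration, but my two dilutions should reveal that by disagreeing after correction.

For samples truly on the rising limb, with dilutions that agree, I expect the reading to approximate the true concentration of antibody-accessible NS1, with no inherent scaling error. NS1 is multimeric and bridges beads in standards and samples alike, provided the standard has a comparable serotype and oligomeric state. I would dilute in pooled negative serum and remember that immune-complexed NS1 may be undercounted.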